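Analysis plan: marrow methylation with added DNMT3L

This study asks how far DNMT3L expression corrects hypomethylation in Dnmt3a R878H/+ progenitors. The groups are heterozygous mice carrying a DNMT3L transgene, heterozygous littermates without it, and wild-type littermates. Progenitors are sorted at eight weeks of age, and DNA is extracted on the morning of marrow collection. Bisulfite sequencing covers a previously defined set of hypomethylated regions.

Correction will be calculated directly as (T − M)/(W − M), where T, M and W are the transgenic, nontransgenic mutant and wild-type means. Confidence intervals will treat each mouse as one replicate.

Fresh mutant marrow becomes a misleading baseline when cells with working DNMT3A spend about two weeks in cytokines, since they then regain some methylation without treatment. Here, DNA is taken on the day of collection and no group is cultured. The nontransgenic littermates therefore provide the right baseline, and power calculations need no allowance for a rising control.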